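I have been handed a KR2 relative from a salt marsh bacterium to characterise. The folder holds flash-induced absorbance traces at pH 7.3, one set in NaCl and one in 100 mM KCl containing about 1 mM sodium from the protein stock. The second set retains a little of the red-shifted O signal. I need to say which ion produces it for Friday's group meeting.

I cannot assume leftover sodium does, because KR2 itself pumps potassium weakly. I need a potassium-free sample with the same 1 mM sodium, pH and ionic strength, using non-transported N-methyl-D-glucamine. Any extra O in KCl then points to potassium. If O vanishes, I still cannot claim proton pumping, since its amplitude can change while transport stays the same. That question needs current recordings. Findings differ among labs, and my protein may differ from KR2, so I will check that the excess grows as I raise potassium at fixed sodium.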